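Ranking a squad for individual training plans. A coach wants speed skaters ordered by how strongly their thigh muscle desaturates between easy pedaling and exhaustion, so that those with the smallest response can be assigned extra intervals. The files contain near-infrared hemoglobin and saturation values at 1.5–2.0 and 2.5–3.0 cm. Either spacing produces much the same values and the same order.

Hold the ranking until you have each skater's adipose thickness at the sensor site. Slope-based readings largely reject pigment, but even an athlete's fat can damp both spacings similarly, so the order may partly reflect leanness. Fit desaturation = a + b × thickness for each spacing, and inspect b and its confidence interval. Check whether total hemoglobin is higher at the longer spacing, which suggests layered tissue. If b is negative, account for thickness before comparing skaters. A flat fit in a small squad is inconclusive, and these checks supply no correction factor.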